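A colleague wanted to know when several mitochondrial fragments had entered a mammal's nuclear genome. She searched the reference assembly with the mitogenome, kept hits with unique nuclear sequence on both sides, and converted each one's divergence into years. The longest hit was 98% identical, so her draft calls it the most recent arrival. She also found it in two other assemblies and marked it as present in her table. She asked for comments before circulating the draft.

The table needs each copy's identity as well as its presence. Assembly or polishing can apparently replace a correctly placed insertion's bases with true mitochondrial ones. A 90% match then reads as 98%, and the date comes out about five times too young.

She should extract the locus by its flanks from independently built assemblies and align every copy to one mitogenome. Nearly equal values support her date. If her copy stands several points higher, she should rebuild it from raw long reads anchored in the flanks and date only that corroborated sequence.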